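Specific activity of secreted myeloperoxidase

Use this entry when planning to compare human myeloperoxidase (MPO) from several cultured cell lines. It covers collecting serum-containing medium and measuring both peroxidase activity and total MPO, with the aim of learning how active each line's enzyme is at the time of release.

1. Keep catalase in all cultures for 48 hours, renewing the supplemented medium daily. This is the essential step. Even with serum, hydrogen peroxide irreversibly disables secreted MPO, which still counts as antigen. Losses differ among lines and can change their order.
2. Start at 0.5 µM, a level T47D tolerates, since the amount required remains uncertain.
3. Supplement each harvest with 50 nM catalase. This precaution cannot undo earlier damage.
4. Capture MPO on high-binding plates coated with 2 µg/mL polyclonal anti-MPO, wash, and allow 30–45 minutes with TMB. Washing keeps catalase from using up the assay's peroxide.
5. Quantify antigen in its own wells, because users find that the activity reaction can destroy it. Standardize both assays with purified MPO and divide activity by antigen.
6. Test unfamiliar lines with and without catalase during growth, adopting it if specific activity improves. Protection is demonstrated in HL60 and T47D, while MCF7 and MDA-MB-468 rest on practical experience.
7. If values remain far below the purified standard, confirm that the catalase works and increase it.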